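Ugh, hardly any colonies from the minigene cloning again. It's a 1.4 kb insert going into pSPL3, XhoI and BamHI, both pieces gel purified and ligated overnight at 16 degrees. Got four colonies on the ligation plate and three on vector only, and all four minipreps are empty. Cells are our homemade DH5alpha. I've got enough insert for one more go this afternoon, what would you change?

I'd change the cells first, ideally to commercial competent ones. Four colonies against three is just background, and so few on both plates makes poor competence my first suspect, followed by damaged DNA or a failed ligation, then uncut insert ends.

For this afternoon:

1. Borrow or buy cells rated at 10^8 colonies per microgram or better. Transform any leftover ligation too, as that might rescue it without using more insert.

2. If the insert is a digested PCR product, check that the primers have about six bases outside each site, since XhoI in particular can cut poorly near an end. If they don't, save the insert as template for new primers. Check for internal XhoI and BamHI sites too.

3. Run a little vector and insert on a gel to confirm the amounts, because NanoDrop often overestimates gel eluates. If either had a long UV exposure, remake it using blue light.

4. Use fresh ligase buffer, since its ATP deteriorates with thawing. Combine 50 ng of vector with about 35 ng of insert, roughly 1:3 molar, in 10 to 20 microlitres. Ligate for an hour at room temperature.

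5. Transform up to 5 microlitres into 50 of cells, recover for an hour in SOC, then spin gently and plate everything on ampicillin. Leave the remaining ligation at 16 degrees overnight as a backup.

Two controls will locate the fault by morning. Transform 100 pg of uncut plasmid into your homemade cells: about 1,000 colonies from the whole transformation means 10^7 per microgram, which is workable, while under 100 implicates the cells. Also transform singly cut vector with and without ligase, where a working ligase should give many more colonies.

Keep a microlitre of insert back as PCR template, so this needn't be your last go. If both controls pass and the cloning still fails, put the product into a blunt or TA vector, as suits your polymerase, and cut it out from there, which guarantees both ends are digested.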